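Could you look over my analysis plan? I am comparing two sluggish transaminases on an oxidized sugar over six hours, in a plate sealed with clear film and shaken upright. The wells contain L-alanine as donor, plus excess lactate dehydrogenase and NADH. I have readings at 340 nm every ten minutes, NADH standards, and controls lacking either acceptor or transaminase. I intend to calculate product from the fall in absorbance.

A hasty result would count all NADH loss as amination, although some NADH can disappear without it over six hours. Your controls cover that, and your plate handling is sound.

Upright incubation becomes a problem when the donor is 2-(4-nitrophenyl)ethan-1-amine. Its red precipitate clouds the wells, so one shakes the plate inverted and reads the layer that collects on the adhesive seal. Your donor is alanine, and pyruvate, lactate and the cofactors all stay dissolved. There is nothing to collect, so proceed as you intended.

1. Fit absorbance against concentration for NADH standards at the same volume and under the same film.
2. Find each well's absorbance decrease and subtract the decrease without transaminase. Inspect the no-acceptor control for any additional background from the enzyme preparation.
3. Divide the corrected decrease by the calibration slope. One NADH consumed corresponds to one amine formed.
4. Exclude points where NADH is nearly exhausted, because that plateau reflects the detection reagent.
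5. Compare the full curves, as the enzyme that starts faster may also stop sooner.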